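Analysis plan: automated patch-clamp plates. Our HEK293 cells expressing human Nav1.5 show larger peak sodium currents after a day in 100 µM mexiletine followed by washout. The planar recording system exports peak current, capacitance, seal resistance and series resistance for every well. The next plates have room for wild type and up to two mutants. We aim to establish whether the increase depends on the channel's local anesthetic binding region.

The primary comparison will be wild type against Y1767A, with F1760A secondary. Although F1760 dominates acute block, mexiletine still raises F1760A current after prolonged exposure, so that mutant alone could make us wrongly dismiss the region. Y1767A removes the increase.

Each transfection will be divided between drug and vehicle for 24 hours, washed, and distributed across plate positions. Recordings will use about 15 mM external sodium and a holding potential near −140 mV, with full availability verified for every construct. Quality filters will be identical across groups.

For each construct, we will report mean treated pA/pF divided by mean vehicle pA/pF. We expect ratios above one for wild type and F1760A, and near one for Y1767A. The deciding test is the construct-by-treatment interaction, with wells nested within transfections. Pilot variance will determine the number of transfections, and interpretation requires a wild-type response.

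A lost increase will support a binding requirement without proving it, since Y1767A might disturb folding or gating. We will therefore also compare untreated current densities and gating curves.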